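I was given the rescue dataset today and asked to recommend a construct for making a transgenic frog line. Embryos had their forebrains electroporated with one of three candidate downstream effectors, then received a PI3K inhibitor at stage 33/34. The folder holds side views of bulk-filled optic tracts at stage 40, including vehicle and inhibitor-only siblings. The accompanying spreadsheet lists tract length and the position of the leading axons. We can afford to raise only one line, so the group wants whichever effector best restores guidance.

My ranking will depend on what I count as rescue. Both spreadsheet columns are set by the axons that travel farthest. If many stop at the mid-diencephalic turn and a few continue, a useless construct could get full marks, and we would spend months raising the wrong frogs. I need a measure of how much tract continues.

I'll hide the group labels and use controls to settle the turn landmarks, tract edges and search limit. Then I'll take the perpendicular width at the turn, W1, and the largest width past it, W2. Every well-filled brain gets a W2/W1 value, however good its tectum looks. Complete stops get zero, and tracts falling short of the turn get their own count.

First I must see the inhibitor pull the ratio below the vehicle value, which should be around 1. Then I can rank constructs by recovery toward vehicle. I'll examine the raw widths and bundling too, since axons fanning out after the turn could imitate rescue. A real rescue should also leave fewer endings at the turn. If the leading candidates are too close to separate, I'll ask for another clutch before we commit.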